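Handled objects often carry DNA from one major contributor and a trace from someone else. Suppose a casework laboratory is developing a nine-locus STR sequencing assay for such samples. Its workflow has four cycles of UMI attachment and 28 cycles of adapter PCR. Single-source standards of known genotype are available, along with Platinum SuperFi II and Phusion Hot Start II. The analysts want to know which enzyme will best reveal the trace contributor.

The answer depends on stutter, which fidelity and processivity cannot reliably predict. Although both enzymes proofread and carry DNA-binding domains, expect roughly half as much with Phusion barcoding. That estimate has limited support, so verify it locally.

Test the barcoding enzyme first, since it can affect even uncorrected reads more than the adapter enzyme does. Run the same standards with each candidate and one adapter enzyme. At every locus, calculate stutter = reads lacking one repeat / assigned reads, then repeat after consensus. Early errors can dominate UMI families, so expect the proportional difference to remain.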